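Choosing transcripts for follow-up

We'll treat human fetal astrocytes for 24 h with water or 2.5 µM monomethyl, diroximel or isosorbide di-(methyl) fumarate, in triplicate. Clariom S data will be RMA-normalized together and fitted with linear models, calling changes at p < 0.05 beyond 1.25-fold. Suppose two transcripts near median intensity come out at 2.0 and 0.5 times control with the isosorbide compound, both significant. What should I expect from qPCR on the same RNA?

The array reports labelled target bound to probes, plus background, so it is worth asking whether anything besides transcript abundance could give these ratios. Background and saturation distort the dimmest and brightest signals most, and both usually pull ratios towards one. Your transcripts are near the median, well away from saturation, although some background compression may remain.

An intensity-dependent bias between arrays could mimic regulation, but joint RMA aligns their distributions. The residual bias would need to reach a full log2 unit, in opposite directions at similar intensities, which is implausible with sound arrays. If neither transcript had changed, you would expect ratios near one. Some unchanged genes will pass an unadjusted p < 0.05 and 1.25-fold cutoff, but few will reach twofold.

I would expect qPCR to confirm both directions, with changes of similar or somewhat greater size: roughly two- to threefold up, and down to roughly 0.3 to 0.5 of control. That means a normalized Cq about one to one and a half cycles earlier and later, respectively, using primers in the probed exons and stable reference genes. Both are reasonable choices for follow-up, with agreement on the same RNA confirming the measurement in these cultures.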